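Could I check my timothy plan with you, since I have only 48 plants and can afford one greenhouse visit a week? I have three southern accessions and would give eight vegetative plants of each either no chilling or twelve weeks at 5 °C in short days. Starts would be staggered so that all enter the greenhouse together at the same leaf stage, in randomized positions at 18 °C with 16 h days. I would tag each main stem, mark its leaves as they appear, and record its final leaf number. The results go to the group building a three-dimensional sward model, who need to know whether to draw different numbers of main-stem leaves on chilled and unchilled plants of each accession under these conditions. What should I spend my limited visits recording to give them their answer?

Final leaf number suits a weekly visit, because once the flag leaf is out and the head appears, the count stays fixed. You would date heading only roughly, but the modellers have asked how many leaves to draw. At 18 °C I would expect about one or two new leaves between visits, so you should comfortably find your last mark and continue from it, even as the oldest leaves wither and tillers crowd the tagged stem.

Your cold treatment also gives the plants short days and twelve weeks of slow growth. They may therefore enter the greenhouse older, and with more leaf primordia hidden at the apex, than controls at the same visible stage. That would matter if you were claiming that cold itself changed the floral transition. Here, though, those effects are part of the chilling treatment the group wants to draw. Matching leaf stage and entry date, then randomizing positions, gives them a fair comparison.

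Tagging and marking mean handling, which can shorten grass stems and leaves. But both groups get the same light handling once a week, and I would not expect it to create a difference in leaf number.

The more serious possibility is that unchilled stems never head, leaving no final number to record. Timothy generally flowers in long days without chilling, and a strong cold requirement is mainly a concern in northern material. With southern accessions at 16 h, I am fairly confident both groups will finish. Chilling might still shift the count, or might do very little, and either result answers the question.

Eight plants per group will not resolve a small fraction of a leaf. If plants within a group vary by about one leaf, though, you have a good chance of detecting a difference of one and a half or two, and the spread itself is useful for drawing a sward.

So go ahead as planned. Spend each visit marking new leaves on the tagged stem and updating its running count until the head confirms the last leaf. Then give the group the counts for each accession and treatment, with the estimated difference and its uncertainty.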